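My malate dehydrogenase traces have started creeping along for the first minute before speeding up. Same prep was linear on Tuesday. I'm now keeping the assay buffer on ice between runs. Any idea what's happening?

The cold buffer is almost certainly the cause. The mixture warms up in the cuvette, and since enzyme rates roughly double for every 10 °C, the trace accelerates as it does. Keep the buffer in a water bath at assay temperature, with only the enzyme, NADH and oxaloacetate stocks on ice. Let the filled cuvette sit in the holder for three to five minutes, then start with a small volume of enzyme.

Run one cold and one prewarmed assay back to back. If the warm one is linear and matches Tuesday's rate, you're done. If it still lags, check these in order:

1. The cuvette may still be cold or fogged. Condensation adds apparent absorbance and can distort the early trace. Wipe the faces, check the liquid's temperature with a probe, and run a blank without enzyme, which should be nearly flat.

2. Mixing may be incomplete. Enzyme in glycerol sinks and disperses slowly, so invert the covered cuvette two or three times before reading.

3. You may be starting with too much substrate, if you've made new stocks. Excess oxaloacetate inhibits MDH, while too much NADH can push the absorbance beyond the instrument's linear range and flatten the start of the trace. For oxaloacetate reduction, try 0.1 to 0.2 mM of each, giving a starting A340 of about 0.6 to 1.2. Make the oxaloacetate fresh, as it decarboxylates in solution.

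4. The enzyme may be recovering slowly from cold, dilute storage, which can dissociate its subunits. Preincubate it in the cuvette with the cofactor for a few minutes and start with substrate instead. If that removes the lag, make working dilutions just before use in buffer containing 0.1 to 1 mg/mL BSA, or thaw a fresh aliquot.

Repeat the affected runs rather than fitting their later slopes, because you don't know what temperature they had reached. Set the buffer's pH at assay temperature too, especially if it is Tris.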